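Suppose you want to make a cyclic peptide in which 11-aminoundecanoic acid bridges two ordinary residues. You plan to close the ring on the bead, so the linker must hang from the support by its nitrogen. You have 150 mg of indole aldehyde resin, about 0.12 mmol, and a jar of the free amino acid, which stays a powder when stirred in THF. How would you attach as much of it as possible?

Use reductive amination in 3:2 acetic acid/methanol over plenty of 3 Å molecular sieves. You might object that acid protonates amines, but it dissolves this compound, and with excess amino acid the reaction proceeds. You might then choose trimethyl orthoformate to remove water. Expect that choice to cost about two thirds of your loading.

Dissolve 20 equivalents of amino acid completely in 7.5 mL of glacial acetic acid. Add this to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol, and shake for 18 hours at 37 °C. Decant the resin suspension off the sieves, reusing the supernatant to rinse out trapped resin.

Only now add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol. Stir for 18 hours at room temperature, vented in a hood because of hydrogen and possible HCN. Wash with methanol, collecting the liquids as cyanide waste.

The advantage of sieves is unexplained and the evidence is thin. You can check it by trying both agents, attaching Fmoc, and measuring its release.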